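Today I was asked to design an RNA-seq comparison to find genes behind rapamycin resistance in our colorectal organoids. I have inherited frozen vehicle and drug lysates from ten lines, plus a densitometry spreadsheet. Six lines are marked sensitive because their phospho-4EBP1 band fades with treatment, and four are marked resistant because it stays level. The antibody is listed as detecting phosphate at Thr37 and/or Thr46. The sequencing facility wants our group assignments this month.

My gene list will only be as good as those labels, so what does a level band establish? This antibody still binds after 4EBP1 loses one of the two phosphates. A responding line could trade double form for single form and look untouched, and I would be sequencing responders as resistant. The evidence for that masking is narrow, but I can check our own lysates before assigning groups.

I'll digest 100–200 µg of each, preserving the epitope with both sites on one peptide. They are unlabelled, so every digest gets equal amounts of heavy standards for each form and for an unmodified 4EBP1 peptide. Our blotting antibody, coupled to beads, will pull down the phosphopeptides, and separate beads will take the unmodified one. MALDI will resolve the forms, 79.97 Da apart.

For each form I need (endogenous/standard with drug) ÷ (endogenous/standard with vehicle), divided by the total-protein fold change. Any line whose double form reproducibly falls beyond replicate scatter loses its resistant label. I'll check growth responses too, then book the sequencing.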